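Whenever two routes lead to the same signal, assigning all of it to one route gives too large an answer. In a gel shift assay, a ligand can free DNA by dislodging a protein from its site, or by preventing a nonspecific precipitate. The band looks identical either way, so the apparent weakening of binding can be largely spurious. One must ask where the counted material came from.

**Worked case**

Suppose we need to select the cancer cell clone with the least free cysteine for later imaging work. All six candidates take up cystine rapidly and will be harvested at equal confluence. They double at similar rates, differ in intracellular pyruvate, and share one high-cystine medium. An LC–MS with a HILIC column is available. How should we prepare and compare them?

These samples differ in a partner that holds the target reversibly. Any assay that undoes the binding will add the stored material to the free. Pyruvate's cysteine adduct, 2MTDC, is such a store, like the precipitated DNA. The customary thiol cap, N-ethylmaleimide (NEM), empties it by removing free cysteine. Pyruvate-rich clones would read too high, and we might pass over the best candidate.

Because even 0.5 mM NEM measures both pools, scrape the washed cells into plain 80% methanol. Measure 1DC and 3GC, conjugates formed irreversibly with triose phosphates before harvest, as surrogates for free cysteine. For standards, react 2.5 mM labelled cysteine with each triose phosphate at 1 mM for an hour at 37°C, then quench with ten volumes of NEM solvent. Spike equally, keeping an unspiked aliquot for 2MTDC. Rank by peak ratios to the standards, provided the clones have similar triose phosphate levels and conjugate export.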